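For laboratory micro-CT of soft tissue, you might expect to need a contrast stain, and expect freeze-drying to ruin later histology. Yet fixed, unstained, freeze-dried liver shows sinusoids, portal triads, central veins and some nuclei, where an unoptimized paraffin scan shows only coarse architecture. Embedded in paraffin afterward, it shows intact H&E morphology, Sirius Red staining, and specific HepPar-1 and collagen IV immunostaining. The evidence is visual comparison, without contrast measurements. One plausible explanation is that tissue contrasts better with air than with wax, though unoptimized paraffin technique could explain part of the gap.

Paraffin remains the right choice when it shows what you need. Without stain, it can reveal fine lung structure and nuclei in kidney and cerebellum. Liver is harder, and resolving its nuclei in wax can take days on specialized equipment.

Results differ between labs, so check a pilot paraffin scan of your own tissue against a stained section. First try narrow cores, long scans (hours to days), drift correction and phase retrieval. Whether this matches freeze-drying in liver isn't established.

If contrast is inadequate, freeze-dry. Acidify fixed pieces about 3 mm across for 24 hours in 9.5 mL of 4% formaldehyde plus 0.5 mL of glacial acetic acid. Wash, then dehydrate through 50, 60, 70, 80, 90, 96 and 100% ethanol for 30 minutes each. Snap-freeze in liquid nitrogen and lyophilize for 24 hours. Scan dry, with pixels of about 3.3 µm for architecture or 0.7 µm for cells, then rehydrate and embed. This works in small pieces of normal and cirrhotic human autopsy liver, so validate other tissues and antibodies on spare material.

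Judging from very few pieces, freeze-dried liver shrinks to roughly 30% of its volume, or two-thirds of its length. Its architecture looks largely preserved, but measure each piece before and after processing if absolute dimensions matter.

Skip eosin staining when you need only images and histology, because freeze-dried liver looks comparable either way, and eosin without drying reveals little detail. In the few samples compared, freeze-drying lowers targeted DNA sequencing quality, and lowers it more without eosin, although libraries meet quality criteria either way. If sequencing is a priority, try staining with 30% eosin Y by weight in water for 24 to 72 hours before dehydration.

Keep paraffin if your pilot shows the features you need. Otherwise, freeze-dry an adjacent fixed piece, and adopt that method if detail improves and the shrinkage and downstream assay results are acceptable.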